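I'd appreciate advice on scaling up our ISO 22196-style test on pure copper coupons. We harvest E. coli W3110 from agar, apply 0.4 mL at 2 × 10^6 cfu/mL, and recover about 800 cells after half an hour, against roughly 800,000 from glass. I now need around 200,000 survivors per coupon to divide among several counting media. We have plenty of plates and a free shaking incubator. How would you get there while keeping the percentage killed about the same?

Your reduction is R = log10(800,000 / 800) = 3. The density you need is the target divided by (volume × 10^(−R)), which comes to 5 × 10^8 cfu/mL.

Skip the shaker. Cells raised in liquid withstand copper better, so that switch would probably affect your result more than the 250-fold increase in density. Harvest additional plates into 1/500 nutrient broth and stay with half an hour.

You might expect such a cloudy suspension to shield itself by binding dissolved copper. On the bare metal, however, survivors tend to rise in proportion to the inoculum up to about 10^9 cfu/mL.

That pattern is not firmly established, and experience elsewhere is mixed. Check it by running your present density, 3 × 10^7 and 5 × 10^8 cfu/mL alongside one another, with glass controls and at least three independent cultures. Regress R on log10 density and judge whether the slope's confidence interval fits your tolerance. If R needs moving, use a time course to choose the exposure. Mention the raised inoculum as a modification when you report.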